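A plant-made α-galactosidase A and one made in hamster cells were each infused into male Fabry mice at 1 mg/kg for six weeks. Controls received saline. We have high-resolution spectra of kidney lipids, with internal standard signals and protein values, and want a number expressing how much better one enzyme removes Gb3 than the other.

Untreated kidney holds non-hydroxylated Gb3, N, plus mono- and di-hydroxylated Gb3, H. Enzyme leaves a fraction f of N but barely touches H, so totals compare as

(f₁N + H)/(f₂N + H).

With H roughly equal to N, this approaches one as both enzymes become effective. Removing H leaves f₁/f₂, the ratio we want.

Therefore, measure all three classes, sum each per mouse, and compare non-hydroxylated sums as a ratio of geometric means with a confidence interval. Report both hydroxylated classes separately as remaining storage. Evidence for their constancy is limited, so check them against saline.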